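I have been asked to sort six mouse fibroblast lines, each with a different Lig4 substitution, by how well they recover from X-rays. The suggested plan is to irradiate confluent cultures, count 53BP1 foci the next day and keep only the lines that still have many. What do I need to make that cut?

My counts will come from protein accumulating on chromatin, one step removed from broken DNA. That step can matter: in resting human cells given camptothecin, TDP1 H263A largely loses its foci, although neutral comets at twice the concentration place it below the foci-retaining H493R in repair. I can't assume irradiated mouse cells do likewise, but I can check.

All six lines and wild type will get foci and neutral comets at one X-ray dose: before, immediately after and 24 hours later. I'll keep any line whose tails outlive its foci and rank it by comet.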